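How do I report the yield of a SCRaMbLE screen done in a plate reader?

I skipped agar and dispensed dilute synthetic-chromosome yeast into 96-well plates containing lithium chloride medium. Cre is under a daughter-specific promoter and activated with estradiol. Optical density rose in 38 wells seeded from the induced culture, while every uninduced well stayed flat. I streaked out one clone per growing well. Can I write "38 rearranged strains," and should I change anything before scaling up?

Write "38 candidates" for now. Flat wells mean the same thing as an empty control plate: growth depended on the treatment. They do not tell you how many unrearranged cells grow after that treatment. Recombination kills or slows many cells, favoring Cre mutants and, with your promoter, mother cells. Why these would tolerate stress only after induction is unresolved. Your count could be two to four times too high, but that range rests on little evidence, so check it in your format.

Step 4 handles your existing clones. Steps 1 and 3 will do most for the larger screen.

1. Add a heritable Cre reporter. After one promoter and start codon, place oppositely oriented wild-type loxP sites around convergent URA3 and LEU2, both lacking start codons. Inversion changes Ura+ to Leu+. Wild-type loxP will not recombine with your loxPsym sites.

2. Choose the induction time by tracking switching and viability. As loose guides for nonsynthetic yeast, expect around 1% switching without induction, 15% by four hours and 30% by a day.

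3. Select for both properties at once. Use medium without leucine, with lithium chloride just sufficient to stop the parent. Expect few growing wells, and purify a clone from each.

4. Genotype randomly chosen clones, with or without the reporter. Use primers flanking loxPsym sites, because inversions may dominate. Sequence some PCR negatives and examine split reads and coverage. The rearranged fraction is p + (1 − p)q, with p the PCR-positive share and q the rearranged share of sequenced negatives. Report counts and uncertainty. Reporter selection should raise this fraction greatly, without guaranteeing every clone.

5. Establish cause separately. Backcross to wild type and use PCR tags to find synthetic regions segregating with tolerance. Look for junctions shared among independent clones, then recreate them in the parent. Check nearby expression too, since an inversion can suppress a gene by separating it from its 3′ untranslated region.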